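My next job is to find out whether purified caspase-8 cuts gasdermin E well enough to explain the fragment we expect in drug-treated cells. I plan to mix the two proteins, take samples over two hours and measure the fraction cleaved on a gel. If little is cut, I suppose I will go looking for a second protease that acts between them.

Before I read anything into a faint band, I need to choose the buffer properly. Caspase-8 cuts gasdermin E weakly in standard buffer and markedly better at pH 6.5. With only a neutral reaction, all my controls could work and I could still dismiss a direct substrate.

So pH 6.5 goes into the first run, with pH 7.4 as its reference. I will split one MES/HEPES buffer and adjust the portions at 37 °C. Each gets 2 µM gasdermin E, with and without 100 nM caspase-8, and the samples from 0, 30 and 120 minutes go on one gel. At pH 6.5 I also need a caspase inhibitor and the D270A mutant, each of which should abolish the fragment.

To connect this to our cells, I must measure their internal pH under the drug, since the neutral reaction is the relevant one for cells that stay neutral. Caspase-3 cuts the same site, so I will deplete each caspase separately.

I will make both buffers first and put a pH beside every conclusion.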